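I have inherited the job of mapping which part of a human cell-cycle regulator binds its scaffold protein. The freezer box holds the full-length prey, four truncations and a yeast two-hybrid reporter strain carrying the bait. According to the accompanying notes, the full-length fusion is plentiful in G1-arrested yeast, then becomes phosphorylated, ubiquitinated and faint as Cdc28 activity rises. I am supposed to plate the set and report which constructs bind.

Most people would use ordinary plates, then try inhibiting Cdc28 if the prey seemed too scarce. But I need colonies, and Cdc28 drives division. Ordinary plates could also give me a map of which fragments survive. Ubiquitination points toward the proteasome, so I will block that directly.

Each liter of synthetic dextrose agar, cooled to 55°C, gets 5 mL of 15 mM MG-132 in DMSO plus 0.3 mL of 10% SDS for uptake. That makes 75 µM drug, 0.5% DMSO and 0.003% SDS. I need −Leu/−Trp growth plates, separate selections additionally lacking histidine or adenine, and duplicates with only solvent and detergent.

I will spot tenfold dilutions beside positive and negative controls and wait three days at 30°C. A binder should beat the negative control on selection while matching it on growth plates.

This dose is unoptimized, so I will lower it if the drug sickens my controls. No fragment gets called negative until a blot shows it accumulates, and positives need a pull-down because the drug affects many proteins.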